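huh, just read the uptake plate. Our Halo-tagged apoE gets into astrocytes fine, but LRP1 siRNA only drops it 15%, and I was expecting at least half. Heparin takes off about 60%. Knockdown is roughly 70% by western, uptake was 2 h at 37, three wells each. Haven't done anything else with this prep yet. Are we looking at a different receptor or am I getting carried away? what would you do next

A different receptor is possible, but my best bet is that much of your signal depends on heparan sulfate proteoglycans, which can capture apoE and internalize it without LRP1. Heparin doesn't prove that, since it also interferes with apoE binding to LDL receptor family members. And with three wells, 15% may be within noise.

Next on my list is LDLR, a major apoE receptor in astrocytes, especially if your prep is lipidated. Lipid-free apoE binds it poorly. LRP1 isn't excluded either, because it recycles quickly and the remaining 30% could carry plenty of ligand over 2 h. Some of your signal could also be surface bound, unless you stripped it or imaged it inside cells.

I'd run one plate with control and LRP1 siRNA, each untreated, with RAP at about 500 nM, with heparinase I/III pretreatment, and with both. Shorten uptake to 20 to 30 minutes, finish with a cold heparin wash, and keep a parallel set at 4 °C to measure leftover surface signal. Include labeled Halo alone for background and labeled activated alpha-2-macroglobulin to check that the knockdown actually reduces LRP1 function.

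If heparinase works and RAP doesn't, it's mainly proteoglycans, which you can confirm with chlorate or EXT1 knockdown. If RAP works, and the siRNA cuts macroglobulin uptake but spares apoE, knock down LDLR next. If macroglobulin uptake barely falls, you need deeper LRP1 depletion before concluding anything. Strong inhibition by each treatment with little extra from combining them would suggest a shared pathway.

Since the prep is untested, run some over size exclusion first. Lipid-free apoE normally self-associates, but large aggregates could give just this pattern. If much of it is in the void, repurify, and consider comparing lipidated material before chasing a new receptor.

If the prep and knockdown check out and LRP1 still contributes little, test the tag. Something as bulky as Halo can mask a nearby binding site, though it may be harmless on apoE. Repeat the siRNA test with Halo on the other end, or with untagged apoE detected by antibody, and switch if LRP1 dependence appears.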